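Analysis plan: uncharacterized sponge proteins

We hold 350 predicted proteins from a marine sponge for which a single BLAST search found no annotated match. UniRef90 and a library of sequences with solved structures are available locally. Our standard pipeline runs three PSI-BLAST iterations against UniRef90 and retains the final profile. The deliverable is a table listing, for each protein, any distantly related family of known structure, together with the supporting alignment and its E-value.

We will run the usual three iterations and search with the final profile, because its sensitivity to distant relatives is what this project needs.

Later profiles can be a liability when they feed a network that predicts secondary structure at each residue. Remote relatives may differ locally from the query, which probably dilutes the signal as rounds accumulate. For that task, stacking rounds 1 and 2 can beat round 3 by a point or two, and raw log-odds may slightly outperform sigmoid scores. Reports on this are mixed, so anyone training such a network should check on validation data. Our deliverable, however, is a list of remote homologs. No residue-level predictor is involved, and the standard pipeline stands.

1. We will search each sequence against UniRef90 with `-num_iterations 3` and the conventional inclusion E-value of 0.001, allowing thousands of hits so that close matches do not crowd out distant ones.
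2. We will write the checkpoint with `-out_pssm` and add `-save_pssm_after_last_round` so that it reflects the final hits. Searches that converge sooner will contribute their last profile.
3. We will confirm on a few proteins that the checkpoints are written and load correctly, then search the solved-structure library using `-in_pssm`.
4. We will inspect candidate alignments for coverage and for matches confined to low-complexity or coiled-coil regions. We will also check that the strongest early hits remain in later rounds, since losing them can indicate that unrelated sequences have entered the profile.
5. We will examine borderline assignments by searching back from the matched protein, marking them as tentative if support remains weak.
6. We will report the family, aligned region, alignment and E-value for each accepted match, along with the database versions. Proteins without a convincing match will be listed as unassigned.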